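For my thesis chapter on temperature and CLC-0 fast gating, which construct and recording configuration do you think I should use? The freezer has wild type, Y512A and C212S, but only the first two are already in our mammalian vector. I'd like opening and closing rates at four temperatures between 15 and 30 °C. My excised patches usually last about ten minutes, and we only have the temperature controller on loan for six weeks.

I'd use C212S in excised inside-out patches. Wild-type slow gating is extremely temperature sensitive, with a Q10 near 40, so warming would inactivate channels during your short recordings. C212S largely removes this while preserving fast gating. Y512A still inactivates often, sometimes briefly enough to mimic fast closures and lower the apparent opening rate. It also alters a residue that coordinates chloride in the pore, so its rates may not represent normal fast gating.

1. Subclone C212S now, or mutate your wild-type plasmid. Allow one to two weeks with sequencing, ideally before the loan starts, and troubleshoot with wild type meanwhile.
2. Record single channels at 15, 20, 25 and 30 °C, with fixed chloride and pH adjusted for temperature. Put a thermistor beside the pipette tip.
3. Aim for two temperatures per patch, 20 °C and one other, returning to the first if the seal holds. Vary the order and collect about five patches per temperature.
4. Record 30 to 60 seconds each at −60, −80 and −100 mV. Even C212S may inactivate occasionally, so check the zero-current dwell distribution at each temperature and voltage, and exclude closures longer than about five times its fast time constant. Then extract per-pore rates from the three current levels for Arrhenius plots.

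If single-channel patches are scarce, switch to macropatches. Tail currents give open probability (Po) and relaxations give τ, so the opening rate is Po/τ and the closing rate is (1 − Po)/τ.

If cloning stalls beyond week two of the loan, use wild-type macropatches with hyperpolarizing prepulses to reopen the slow gate.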